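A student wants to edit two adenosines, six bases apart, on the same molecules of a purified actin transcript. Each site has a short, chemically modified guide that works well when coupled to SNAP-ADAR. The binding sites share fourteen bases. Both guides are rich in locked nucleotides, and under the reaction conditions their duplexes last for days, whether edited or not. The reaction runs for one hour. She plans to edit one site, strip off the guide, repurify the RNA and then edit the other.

Her sequential plan is sound. Staggering is needless when guides edit and then leave, as short SNAP-ADAR guides appear to do in cells, because overlapping guides can then take turns. These duplexes, however, last for days in a reaction lasting an hour. In a mixture, whichever guide arrived first would exclude the other throughout. She should therefore run the first reaction, denature the duplex, purify the transcript away from the guide, and run the second reaction. She can then remove the second guide and sequence the product to confirm both edits.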